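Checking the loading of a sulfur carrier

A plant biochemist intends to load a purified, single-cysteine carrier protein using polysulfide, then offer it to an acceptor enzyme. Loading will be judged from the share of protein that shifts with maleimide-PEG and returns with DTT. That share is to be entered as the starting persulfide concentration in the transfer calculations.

Entering the shifted share directly could assign a persulfide concentration that the gel does not establish. Single-cysteine variants of bacterial SoxR give reversible PEGylated monomers after polysulfide even though, left unlabeled, they migrate partly or completely as dimers. A plant carrier may do likewise and should be checked.

Divide the loaded carrier into unlabeled, labeled, and labeled-then-reduced portions, and separate them unboiled under non-reducing conditions. The first portion matters most. If it contains only monomer, the customary persulfide interpretation is reasonable.

If it contains a dimer absent after labeling, try the comparison again with desalted carrier, and stop an additional PEG-free portion with N-ethylmaleimide in loading buffer. When the dimer withstands both measures but still disappears with PEG, the unlabeled lane provides a working estimate of crosslinking. When quenching eliminates it, its presence in solution requires support from acid-quenched intact LC-MS. Intact masses can also confirm loading, at 32 Da per sulfur.

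For as long as the lanes conflict, record the shifted share as DTT-reversible adduct, and do not enter it as persulfide concentration.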